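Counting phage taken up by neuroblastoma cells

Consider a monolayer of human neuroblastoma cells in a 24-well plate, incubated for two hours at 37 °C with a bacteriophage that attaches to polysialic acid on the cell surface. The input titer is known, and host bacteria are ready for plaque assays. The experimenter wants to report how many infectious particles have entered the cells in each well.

Phage left outside also forms plaques, so remove it first. Acid can damage cells while leaving phage attached, and proteases inactivate the tough particles only partly. Instead, occupy the phage's binding sites with soluble receptor. Rinse, then incubate three times, five minutes each, at 37 °C in fresh medium containing 1 mg/mL polysialic acid. Wash five times with PBS, harvest, lyse and titer. Always process matched cells identically without lysis. In plaque-forming units (PFU), internalized PFU = lysed PFU − unlysed PFU. Trust this difference only when the unlysed titer is comparatively small.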